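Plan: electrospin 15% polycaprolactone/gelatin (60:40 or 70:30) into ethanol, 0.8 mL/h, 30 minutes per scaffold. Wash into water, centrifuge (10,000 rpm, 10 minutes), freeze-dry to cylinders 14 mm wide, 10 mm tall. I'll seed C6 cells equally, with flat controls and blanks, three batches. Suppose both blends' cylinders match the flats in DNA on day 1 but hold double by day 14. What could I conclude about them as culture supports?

My first thought is whether centrifuging could pack the fibres into a plug that cells can only coat. Each scaffold receives 0.4 mL of solution, so at 15% w/v I have at most 60 mg of polymer, or roughly 0.05 mL of solid. The cylinder occupies about 1.5 mL, making it around 97% empty space. It would have to be several times smaller for packing to worry me, although high porosity doesn't guarantee that cells reach the centre.

Next I ask whether DNA recovery really cancels between cylinders and flats. Blanks remove material background, but they can't reveal DNA left trapped among fibres. Equal seeding and matching day 1 readings argue against a large initial bias. Recovery could worsen as cells move inward and deposit matrix, but that would understate the cylinders' advantage.

What else differs? The flats have much less room. C6 cells double roughly daily, so at ordinary seeding densities the flats will probably be confluent well before day 14. A twofold lead is only one extra doubling, which additional space could easily supply. That is a real benefit of a scaffold, but it doesn't establish faster division. I'd also look at the flats before harvest, since a peeling monolayer would exaggerate the gap.

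I would conclude that both blends are compatible with C6 cells, retain them about as well as the flats initially, and support roughly twice as many per culture by day 14, most likely by providing more growing space. The result doesn't favour either blend, and I'd describe the ratios as starting compositions because uncrosslinked gelatin leaches. To claim viable growth throughout the 10 mm depth, I'd add live/dead staining of central cross-sections.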